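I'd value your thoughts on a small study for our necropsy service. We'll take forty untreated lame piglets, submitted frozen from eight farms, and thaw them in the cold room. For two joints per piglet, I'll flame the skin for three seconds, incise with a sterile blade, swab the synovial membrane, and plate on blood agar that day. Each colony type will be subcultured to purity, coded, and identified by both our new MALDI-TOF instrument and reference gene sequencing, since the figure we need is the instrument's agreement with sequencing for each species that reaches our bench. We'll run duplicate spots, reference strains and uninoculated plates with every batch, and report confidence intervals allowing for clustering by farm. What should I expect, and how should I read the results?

You should expect a mixed collection, probably including streptococci, staphylococci, Escherichia coli and Trueperella pyogenes, along with organisms that had nothing to do with the lameness. Some joints will yield nothing. Agreement will probably be high for common species and less dependable for close relatives or organisms poorly represented in the instrument's library.

Bacteria can reach your swab by several routes. Gut organisms may spread before freezing or during thawing, and skin organisms may survive a brief flame and ride in on the blade. That would undermine a study of what causes arthritis, but a contaminant is still a legitimate test of identification, and your service will meet the same contaminants in routine submissions. Losses work similarly. Freezing may kill fragile organisms, and plain blood agar will generally miss mycoplasmas and Glaesserella parasuis. This narrows the species you can report on without distorting the comparison for those that grow.

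Once an isolate is on the plate, the main risk is that the two methods receive different organisms from a mixed colony. Purification and coding deal with that reasonably well, while duplicate spots, reference strains and uninoculated plates should expose poor preparation or laboratory contamination. Repeated recovery of one farm's strain could exaggerate precision, but you have allowed for clustering. With only eight farms, the intervals will be approximate, and perfect agreement on three isolates will say little. Where the reference gene cannot separate close relatives, the comparison is unresolved at species level and does not show an instrument error.

I would run the study as designed. Read each species' result, alongside its isolate count and interval, as agreement with sequencing for organisms your bench recovers from frozen piglets by this method. The species frequencies will describe your workload, and should not be taken as the causes of lameness on those farms.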